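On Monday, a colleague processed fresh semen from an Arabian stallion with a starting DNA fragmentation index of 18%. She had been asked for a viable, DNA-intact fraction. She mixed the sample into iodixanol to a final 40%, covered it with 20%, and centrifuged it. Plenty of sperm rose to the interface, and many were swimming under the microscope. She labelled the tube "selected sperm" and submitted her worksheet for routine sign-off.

That label claims an improvement that has probably not happened. Dead and DNA-fragmented sperm are also lighter than 40% iodixanol, so they should have risen alongside the healthy cells. Seeing swimmers says little about the DNA quality of the whole band.

The preparation should be repeated with the sample at 30% (1.163 g/ml), where intact cells generally rise and damaged ones descend. She should dilute fresh gel-free semen 1:1 with warm extender, then 1:1 with 60% stock. Two millilitres of this go between 2 ml of 40%, now serving only as a cushion, and 2 ml of 20%. After 20 minutes at 1,000 × g and room temperature, she should skim away the mostly malformed surface cells and retain the 20%/30% interface. Losing half or more would be unsurprising.

Because the supporting evidence covers few animals, sign-off should wait for fragmentation, viability, motility and morphology readings on the input and each band. These should show that the damage has collected on the cushion.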